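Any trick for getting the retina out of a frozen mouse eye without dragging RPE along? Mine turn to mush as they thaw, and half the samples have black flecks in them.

The best trick is to take the retina out before freezing, because freezing and thawing ruptures cells and makes RPE come away with it. In a fresh eye in cold PBS, cut around the limbus, remove the lens, ease the retina from the cup, snip the optic nerve connection, and snap freeze.

For eyes already in the freezer, dissect them without letting them thaw:

1. Chill a metal block, razor blade, forceps and preweighed tubes on dry ice. Take out one eye at a time and work on the block under a microscope.
2. Slice off the front just behind the limbus, then halve or quarter the back so you can reach the layers.
3. Pry out the lens and vitreous while they are solid.
4. Lift a piece off the block for a few seconds, until the outer coat just softens but the retina is still firm. Peel the sclera and black layer away from the pale retina, rather than pulling on the retina itself.
5. Return it to the block as soon as it glistens. Shave off any black spots, wipe the tools, and transfer the retina to a cold tube.

The timing is tight in something so small, so practice on spare eyes, and keep a second pair of forceps chilling to swap in. Settle for a smaller, clean piece if your assay allows. The flecks are RPE, choroid or sometimes ciliary body, so if they cluster at the rim, make your first cut slightly farther back.

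If you still can't get clean tissue, cut thick cryosections and scrape or laser capture the retina. For RNA work, an overnight soak in RNAlater-ICE at −20 °C protects the RNA while you dissect, but avoid it for drug measurements because it can extract the drug. Flag the flecked samples you already have, since a little pigment can badly inflate levels of a melanin-binding compound.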